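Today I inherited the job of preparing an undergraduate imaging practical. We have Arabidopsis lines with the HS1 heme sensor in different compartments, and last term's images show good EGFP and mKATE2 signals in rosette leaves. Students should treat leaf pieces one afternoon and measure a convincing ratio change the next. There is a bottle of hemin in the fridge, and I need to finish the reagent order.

I shouldn't build the class around that bottle. Surfactant-free hemin can give no signal change in Nicotiana discs, cytosol included, probably from poor uptake. Arabidopsis might differ, and labs disagree, so I'll rehearse with it alongside two reagents that act on heme synthesis. A dark day on 0.5 to 2 mM 5-aminolevulinic acid should increase heme, dropping EGFP/mKATE2 below mock. A day on 125 to 500 µM gabaculine should deplete heme and lift the ratio. I'll hand out cytosolic, plastid and mitochondrial lines, because nuclear ones would show students almost nothing.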